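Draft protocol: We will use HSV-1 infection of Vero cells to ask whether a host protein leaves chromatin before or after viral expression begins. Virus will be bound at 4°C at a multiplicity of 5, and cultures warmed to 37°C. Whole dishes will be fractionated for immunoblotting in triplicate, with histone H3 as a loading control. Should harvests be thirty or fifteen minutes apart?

Comments: Either schedule assumes that cells released together remain together. When each passes through an internal delay of its own length, a pooled sample averages over stages, and extra samples merely trace that average more finely.

Cold binding aligns the release here, yet the middle half of cells begin expression over nearly an hour. An abrupt departure from chromatin could therefore look gradual and seem to overlap viral expression. Restricting entry further is unlikely to help, since much of the scatter apparently originates inside the nucleus. Temperature narrows onset most, and extra dose shortens the lead of the earliest cells. The evidence comes mainly from a heat-responsive reporter, so settle the spacing last.

1. Raise the multiplicity to about 20, although 5 infects over 99% of cells.
2. Bind for one hour at 4°C, rocking every 15 minutes, and wash once with cold PBS.
3. Shift rapidly to 39°C, verify this in a dummy dish, and hold it, treating mocks identically.
4. Compare single-cell onset of a native viral gene at 37°C and 39°C, and adopt fifteen-minute harvests only if the remaining spread justifies them.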